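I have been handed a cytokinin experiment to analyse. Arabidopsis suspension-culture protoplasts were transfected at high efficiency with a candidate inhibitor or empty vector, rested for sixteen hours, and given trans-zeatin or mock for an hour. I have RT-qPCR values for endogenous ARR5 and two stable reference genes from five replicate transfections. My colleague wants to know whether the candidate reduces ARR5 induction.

Does the overnight rest matter? It would with live ARR5-luciferase readings, where basal light builds up and masks induction. For those I would start at six hours and add ARR2 to strengthen the weak reporter response. But these values measure the cells' own transcript, which responds about as well at sixteen hours as at six, and no accumulated luciferase enters the measurement. I will analyse them as usual: normalise to the reference genes, calculate zeatin-versus-mock ΔΔCt for each transfection, and compare candidate with empty vector across the replicates.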